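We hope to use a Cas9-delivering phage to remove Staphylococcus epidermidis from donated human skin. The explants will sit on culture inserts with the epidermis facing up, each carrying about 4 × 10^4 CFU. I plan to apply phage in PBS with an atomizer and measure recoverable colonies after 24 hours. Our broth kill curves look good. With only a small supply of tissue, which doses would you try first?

Start with 2 × 10^7 particles per explant, an MOI of 500, but blend them into hydrogel and spread that with a swab. On mouse skin carrying S. aureus, this application reduces viable bacteria, while spraying as much Cas9 phage in plain liquid has no measurable effect. Your cells have to produce the nuclease and guide themselves, and loss of surface water is suspected of preventing that. Whether the gel's advantage carries over to human tissue, your species and your phage is an open question, but good broth curves are no assurance that PBS will do.

Treat within hours of colonization. Pair each explant with one from the same donor that receives non-targeting phage in the same gel, and compare their 24-hour counts.

Time how long the surface remains wet. If that is shorter than your broth killing time, try extra gel or a non-absorbent cover, though neither is a proven fix. Spend your first tissue on this single dose in gel, and leave the dose series until you have that answer.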